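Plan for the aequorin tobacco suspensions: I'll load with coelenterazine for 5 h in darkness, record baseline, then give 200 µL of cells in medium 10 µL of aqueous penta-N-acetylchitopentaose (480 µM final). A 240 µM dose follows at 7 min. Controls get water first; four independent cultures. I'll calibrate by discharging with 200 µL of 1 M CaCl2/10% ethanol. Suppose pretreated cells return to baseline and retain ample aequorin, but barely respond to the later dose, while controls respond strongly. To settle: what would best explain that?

The obvious reading is desensitisation: the first dose leaves the chitin perception pathway refractory. Ample remaining aequorin rules out a spent reporter, and the return to baseline argues against leaky, dying cells.

Could such a large first dose instead blunt the second response by osmotic disturbance? It would have to change osmolarity appreciably, and differently from the control addition. A neutral oligosaccharide at 480 µM contributes about 0.5 mOsm, against very roughly 150–200 mOsm in a typical sucrose-containing medium, which is about 0.3%. The 10 µL of water carrying it has a larger effect, diluting the medium by about 5%, but controls get the same dilution and mixing and still respond strongly. Osmotic stress therefore cannot account for the difference.

Desensitisation holds as the best explanation. The first dose is still present at 7 min, and the cells have shut down their calcium response despite it, so their occupied or downregulated perception system gives little further signal when more chitopentaose arrives.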